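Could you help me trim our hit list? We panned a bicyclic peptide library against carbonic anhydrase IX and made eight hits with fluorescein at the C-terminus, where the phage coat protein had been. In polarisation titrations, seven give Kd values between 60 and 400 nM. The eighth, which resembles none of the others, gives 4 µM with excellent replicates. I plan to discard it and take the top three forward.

Keep the eighth for now. An end that tolerated coat protein may not tolerate fluorescein, which can make a nanomolar binder appear micromolar. Your excellent replicates describe only the conjugate.

Order all eight unlabelled and, if affordable, N-terminally labelled. Repeat the titrations, suspecting interference wherever the two label positions disagree well beyond replicate scatter. Measure the unlabelled peptides by surface plasmon resonance and choose your three from those values. Evidence on how often dyes mislead is thin, so let that measurement decide whether the eighth goes.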